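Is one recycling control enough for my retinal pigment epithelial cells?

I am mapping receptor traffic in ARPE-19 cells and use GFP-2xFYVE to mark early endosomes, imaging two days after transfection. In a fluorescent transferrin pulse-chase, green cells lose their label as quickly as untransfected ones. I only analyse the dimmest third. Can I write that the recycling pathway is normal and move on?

Best answer: Not yet. 2xFYVE sequesters the PI3P that early endosomes need to supply the pericentriolar Rab11a compartment. As with a Vps34 inhibitor, that compartment can vanish while transferrin leaves on schedule, apparently straight from early endosomes. Dim cells can lose central transferrin accumulation too, so neither precaution settles it.

Look at the compartment itself:

1. Include untransfected neighbours, GFP alone and the non-binding double C215S probe.
2. Load transferrin for 45 minutes, fix, and stain Rab11a and γ-tubulin.
3. Take confocal stacks, because the cluster sometimes sits beneath the nucleus.
4. Measure background-corrected Rab11a in a 90-degree sector facing the centrosome and extending half a nuclear diameter, under the nucleus, and in the remaining periphery. Divide each by the cell total.
5. Plot these fractions and the three-dimensional Manders overlap of transferrin with Rab11a against GFP intensity.

Scattered Rab11a with little transferrin in it, seen only with the binding probe, means your marker has changed the pathway. The probe evidence is mainly qualitative and from fibroblasts, so let these controls decide for ARPE-19.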